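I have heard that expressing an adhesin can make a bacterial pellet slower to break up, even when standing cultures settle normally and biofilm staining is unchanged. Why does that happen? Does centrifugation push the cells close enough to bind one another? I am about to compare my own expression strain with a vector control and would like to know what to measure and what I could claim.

The cause has not been established. The effect itself is real in a Photobacterium damselae strain that makes no detectable biofilm, when either of two trimeric autotransporters it normally lacks is supplied on a plasmid. Stronger contact between cells could be responsible. Adhesion to the tube wall or a change in packing would also fit, and a dispersal curve cannot separate these.

To learn whether your protein has the effect, set both late-exponential cultures to OD600 0.5 in growth medium. Spin 5 mL per 15 mL tube at 3,220 g and 4 °C for 5 minutes. Keep pellet and supernatant as they are, roll at 33 rpm at room temperature, and measure supernatant turbidity at 600 nm in triplicate after 0, 30, 45, 60, 90 and 120 minutes. Then break up the pellets entirely and verify that the totals match.

If both strains release cells gradually and equally, check surface localization before reporting no detected effect. If yours is slower across at least three independent experiments, claim increased resistance to dispersal.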